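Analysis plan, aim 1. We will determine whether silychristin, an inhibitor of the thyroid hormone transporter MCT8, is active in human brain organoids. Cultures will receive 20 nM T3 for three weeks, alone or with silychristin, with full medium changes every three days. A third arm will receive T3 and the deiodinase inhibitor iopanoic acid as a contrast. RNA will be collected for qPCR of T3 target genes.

Lower target expression will not be required, since both inhibitors raise these transcripts above T3 alone at this duration. Silychristin possibly does so by leaving more hormone available between feeds.

We will assay medium 72 hours after the final change and calculate T3 loss against organoid-free wells. LC-MS/MS of 3,3′-T2 and 3′-T1 will distinguish the inhibitors: T2 makes up about 40% of their sum with silychristin or T3 alone, but over 90% with iopanoic acid. Silychristin will be declared active if viable cultures lose less T3 than same-line controls.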